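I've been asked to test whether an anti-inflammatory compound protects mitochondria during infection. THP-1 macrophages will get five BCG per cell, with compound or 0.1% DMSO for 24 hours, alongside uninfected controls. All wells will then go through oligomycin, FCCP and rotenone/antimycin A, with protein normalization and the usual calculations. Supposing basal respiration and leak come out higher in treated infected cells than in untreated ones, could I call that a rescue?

Each of those numbers is a difference, and the term I subtract is measured only after I've stressed the cells. If the stress moves that term, and moves it unequally between groups, I'll see a treatment effect even when the quantity I care about is identical.

In heavily infected macrophages, FCCP followed by the inhibitors can raise the supposed non-mitochondrial rate, sometimes past baseline, making basal respiration and leak too low or negative. The cause is probably an oxidative burst, which an anti-inflammatory might well dampen. Treated cells would then have less subtracted, and I'd credit the compound with protecting mitochondria that it never helped. Positive values throughout wouldn't exclude this.

So I couldn't claim rescue from that layout. I need the background for these two parameters from matched wells that are never given FCCP. I'll split all four conditions into standard and FCCP-free arms, at least six wells apiece on one plate, with vehicle in port B for the latter. Each condition gets its own background, the mean minimum after rotenone/antimycin A in its FCCP-free wells. I'll subtract that from the last baseline and from the oligomycin minimum, and only report restored respiration if the compound's advantage survives.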